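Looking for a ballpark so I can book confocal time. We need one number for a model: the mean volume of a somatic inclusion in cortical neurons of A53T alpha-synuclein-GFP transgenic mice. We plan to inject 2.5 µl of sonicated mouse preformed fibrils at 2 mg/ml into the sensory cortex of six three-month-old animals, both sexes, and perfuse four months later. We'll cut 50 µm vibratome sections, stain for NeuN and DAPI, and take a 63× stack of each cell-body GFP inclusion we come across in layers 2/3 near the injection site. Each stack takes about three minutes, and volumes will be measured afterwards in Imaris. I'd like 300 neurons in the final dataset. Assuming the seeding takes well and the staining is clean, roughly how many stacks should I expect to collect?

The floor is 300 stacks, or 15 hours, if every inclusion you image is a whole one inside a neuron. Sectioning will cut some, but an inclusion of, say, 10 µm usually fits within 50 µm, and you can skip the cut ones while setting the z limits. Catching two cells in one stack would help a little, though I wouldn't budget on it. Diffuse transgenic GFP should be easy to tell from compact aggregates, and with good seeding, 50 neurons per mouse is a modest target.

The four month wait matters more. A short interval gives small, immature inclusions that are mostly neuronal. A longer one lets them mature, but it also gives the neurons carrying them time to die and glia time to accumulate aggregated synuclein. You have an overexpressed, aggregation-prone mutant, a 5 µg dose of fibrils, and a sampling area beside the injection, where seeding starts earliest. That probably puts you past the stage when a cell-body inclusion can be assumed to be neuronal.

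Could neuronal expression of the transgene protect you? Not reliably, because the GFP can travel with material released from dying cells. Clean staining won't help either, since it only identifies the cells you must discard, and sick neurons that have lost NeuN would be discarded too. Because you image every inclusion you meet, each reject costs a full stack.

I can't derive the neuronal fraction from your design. What I can ask is how long each kind of host stays around to be counted. A fixed section samples survivors, so each cell type appears in proportion to how often it acquires an inclusion and how long it then lasts. If neurons die quickly and glia persist, neurons could be a small minority even if most inclusions began in them.

Those lifetimes have to be observed, and no argument would have supplied them. In this line, a neuron typically lasts about a week after forming an inclusion, while non-neuronal hosts last for months. By four months, roughly nine in ten somatic inclusions are in astrocytes. That knowledge is specific to this heavily overexpressing model, but it is the model you are using.

Plan on about 3,000 stacks, or 150 hours of acquisition, if you image each one you meet. Most of that time would go on cells you discard, so I would take a stack only after a quick look confirms a NeuN-positive host. You would then collect a little over 300, with substantial extra time for searching. Tally the hosts of the first 100 inclusions across the mice to confirm the yield before fixing the rest of the booking.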